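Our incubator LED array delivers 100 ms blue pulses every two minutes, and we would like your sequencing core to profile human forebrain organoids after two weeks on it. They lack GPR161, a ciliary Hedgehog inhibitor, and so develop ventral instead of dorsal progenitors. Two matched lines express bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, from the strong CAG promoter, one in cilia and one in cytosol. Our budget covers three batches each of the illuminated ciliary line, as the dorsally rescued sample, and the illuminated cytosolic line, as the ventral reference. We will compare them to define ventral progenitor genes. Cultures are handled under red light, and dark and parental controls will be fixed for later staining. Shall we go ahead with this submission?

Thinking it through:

The comparison defines ventral genes only if the illuminated cytosolic line stays ventral. Will it? GPR161 normally raises ciliary cAMP, which lets protein kinase A promote GLI repressor formation. Ciliary bPAC should replace that input, but the cytosolic line is a ventral reference only if its cAMP fails to reach the same machinery.

What would keep it out? The ciliary base restricts large proteins, but cAMP is small. With diffusion around 100 square micrometres per second, it travels a few micrometres in well under a second. Phosphodiesterases can confine modest production, but strong CAG expression could overwhelm them, and the large cytosol would easily supply the tiny cilium. Are the pulses too brief for that? Not necessarily, since bPAC stays active for seconds after each flash, and there are about ten thousand flashes in two weeks. Both lines could therefore become dorsal, erasing the desired contrast. Any remaining differences, such as CREB targets induced by cytosolic cAMP, could then be mistaken for ventral genes.

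Could blue light itself create a false signature? Illumination occupies less than a thousandth of the time and is shared by both lines, so heating and phototoxicity should contribute little to their difference. What about activation in the dark? The low-activity variant and red-light handling limit that, and both sequenced groups are meant to be activated anyway.

Would the fixed controls expose unwanted rescue? Dark and parental organoids can show that the knockout is ventral without stimulation, but they cannot establish the fate of the illuminated cytosolic line, and their staining would come after the money is spent.

I would hold the submission, because rescue of the reference is a substantial risk, though far from certain. First stain both illuminated lines beside those controls for PAX6 and NKX2.1. Then, provided the ciliary line is dorsal, sequence it against identically illuminated parental knockout organoids confirmed as ventral, which keeps you at six samples and removes cytosolic cAMP stimulation from the reference.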